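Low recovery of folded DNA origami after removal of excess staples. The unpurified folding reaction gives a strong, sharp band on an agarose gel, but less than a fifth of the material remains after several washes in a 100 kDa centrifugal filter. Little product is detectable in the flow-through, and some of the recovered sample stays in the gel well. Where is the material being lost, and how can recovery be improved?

Most of it is probably stuck to the membrane, with some aggregating as it concentrates there. The sharp starting band and empty flow-through argue against poor folding or leakage. To check, soak the used membrane in 50 µL of buffer for ten minutes, pipette over both faces and run the rinse on a gel. A sharp band means recoverable origami, signal in the well means aggregates, and very little suggests tight adsorption.

Next time, treat the filter with 0.1% Tween 20 for 30 minutes and rinse it. Wash with about 5 mM MgCl2, if your structure tolerates it, since higher magnesium encourages sticking. Spin at 2,000 to 3,000 g, keep at least 100 µL in a 0.5 mL unit and stop at three washes, resuspending between them. Collect by inverted spin, then restore the magnesium.

If material still stays in the well, load less origami, and suppress any blunt-end stacking by omitting edge staples or adding poly-T tails.

Should recovery remain below about half, switch to PEG precipitation. Mix the sample, at 20 mM MgCl2, 1:1 with buffer containing 15% PEG 8000 and 500 mM NaCl. Spin at 16,000 g for 25 minutes at room temperature and redissolve overnight. Gel extraction is better if you need monomers more than yield.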